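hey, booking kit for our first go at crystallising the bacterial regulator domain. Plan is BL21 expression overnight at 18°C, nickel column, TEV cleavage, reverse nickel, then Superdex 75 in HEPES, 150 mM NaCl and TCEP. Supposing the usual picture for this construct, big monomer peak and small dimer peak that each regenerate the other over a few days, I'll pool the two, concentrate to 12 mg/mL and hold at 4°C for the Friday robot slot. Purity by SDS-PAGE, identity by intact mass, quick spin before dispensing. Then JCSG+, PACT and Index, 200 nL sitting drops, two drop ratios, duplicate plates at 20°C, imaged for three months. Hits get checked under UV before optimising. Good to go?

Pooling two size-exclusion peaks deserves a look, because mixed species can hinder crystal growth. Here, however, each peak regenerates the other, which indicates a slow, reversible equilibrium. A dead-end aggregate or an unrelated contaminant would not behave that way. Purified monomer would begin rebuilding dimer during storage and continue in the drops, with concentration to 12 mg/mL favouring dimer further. But how does that pace compare with nucleation? Exchange takes days, while crystals can nucleate within hours, so freshly separated pools would enter the drops as different samples. Monomer and dimer offer different packing surfaces. If only one crystallises, the other dilutes it and may obstruct its lattice, and abundance does not tell us which to favour. Pooling risks losing that chance, as does leaving separated pools in the fridge until they become mixtures again.

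I would change the plan by running the Superdex immediately before the robot slot, keeping the peaks apart without the valley, and giving both the same screens at matching concentration straight away. To help supply enough dimer, hold the protein at several mg/mL and 4°C for about three days before that column, so that any waiting comes before the separation.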